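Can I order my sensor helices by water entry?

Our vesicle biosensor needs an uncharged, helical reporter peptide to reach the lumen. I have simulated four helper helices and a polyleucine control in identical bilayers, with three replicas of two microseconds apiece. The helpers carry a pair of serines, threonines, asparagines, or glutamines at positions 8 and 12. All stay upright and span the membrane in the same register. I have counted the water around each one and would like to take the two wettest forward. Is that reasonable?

Yes, go ahead. Water counts become misleading when candidates place their polar residues at different depths. Residues near the midplane can help a peptide through by depleting lipid tails without bringing in water, so they score too poorly against shallower ones. A series like that needs a count of tail beads in the central slab.

Your pairs all occupy positions 8 and 12, and the helices sit alike in the membrane. You are changing residue type at a fixed depth, where more water penetration generally goes with a lower barrier.

Take the mean number of water beads within 2.5 nm of each helix laterally and 2.0 nm of the bilayer center vertically, then subtract the polyleucine value. Keep the top two, provided the gap between second and third exceeds your replica error. If it does not, extend those runs or keep both.

Experience with such proxies differs among labs, so confirm your choice with a free-energy calculation on the reporter, as you would after any screen.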